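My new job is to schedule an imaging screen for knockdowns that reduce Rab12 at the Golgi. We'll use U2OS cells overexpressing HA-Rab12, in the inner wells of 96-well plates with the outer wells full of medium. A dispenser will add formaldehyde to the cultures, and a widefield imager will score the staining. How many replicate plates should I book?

Edge evaporation would be most people's concern, but the filled outer wells take care of that.

Replication depends on contrast, though, and I'd be scoring a bound population with all its unbound counterparts fixed around it. Those add signal whether binding occurs or not. If cytosolic Rab12 makes even the controls look diffuse, true hits will barely differ from them, and extra plates may just repeat the false negatives.

In HeLa, overexpressed Rab12 can hide its own Golgi pool like this, regardless of which end carries the tag. Not every lab gets the same result, and these are different cells, so I need a pilot plate first.

Half gets fixed directly. The other half gets two cold acetate-buffer washes while alive, then 40 µg/mL digitonin for 5 minutes on ice to let the cytosol out. I'll wash, give 5 minutes in fivefold buffer, wash again and only then fix, dispensing slowly throughout. I want to see the haze gone, the Golgi marker intact and untransfected wells dark. If cells lift, I'll cut the dose or time. I'll calculate replicates from the spread in whichever preparation resolves the Golgi.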